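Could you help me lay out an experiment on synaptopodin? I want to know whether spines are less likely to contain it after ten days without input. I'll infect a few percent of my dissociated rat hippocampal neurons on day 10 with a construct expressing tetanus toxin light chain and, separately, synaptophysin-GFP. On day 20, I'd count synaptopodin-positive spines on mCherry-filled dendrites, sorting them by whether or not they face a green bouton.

Sorting that way could make a real synaptopodin loss look small or absent. Many boutons without the intact fusion protein VAMP2 show no green signal in this preparation, so you cannot assume that the remaining spines receive input.

Split each dissection into two sets. On day 10, give one your construct and the other synaptophysin-GFP alone, then fix both on day 20. I suggest this out of caution, without side-by-side evidence against your design. In each set, count only spines clearly facing a green bouton, and compare their synaptopodin-positive fractions.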